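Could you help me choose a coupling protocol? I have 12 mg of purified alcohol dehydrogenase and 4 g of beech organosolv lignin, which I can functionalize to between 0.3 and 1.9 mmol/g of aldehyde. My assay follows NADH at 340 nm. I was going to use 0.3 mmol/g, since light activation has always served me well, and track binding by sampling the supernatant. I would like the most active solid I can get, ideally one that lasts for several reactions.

Make 1.5 mmol/g your starting point. Lignin will grab your dehydrogenase even without aldehydes, and light activation probably leaves more of the hydrophobic surface that inactivates it. Going low could cost you an order of magnitude in activity while your supernatants look perfect. That estimate is rough and the mechanism is inferred, so build in a comparison.

1. Prepare 200 mg portions at 0.3, 1.5 and 1.9 mmol/g. Give each 1 mg of enzyme, keeping the buffer and contact time the same.

2. Treat matching portions with sodium borohydride, wash them, and only then add enzyme. These cannot couple covalently, so heavy binding tells you that the lignin itself is holding protein.

3. Wash and assay every solid, removing particles before reading absorbance. Choose by units per gram. Work out yield as (units offered − units in supernatant) / units offered, and recovery as units per milligram of bound enzyme divided by units per milligram of free enzyme.

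4. If nearly everything binds, including on the reduced portions, but little remains active, hide the backbone. Leave fresh aldehyde lignin overnight in 10 mg/mL polyethyleneimine at pH 10. Reduce with borohydride, wash, and bind enzyme for one hour in 10 mM phosphate at pH 8. You may gain a few-fold, although attachment becomes ionic. To keep it covalent, graft glucosamine and oxidize with periodate instead. I would not spend enzyme trying glycerol, ethanol or detergents during binding.

5. Rinse a little of the ionic preparation with 3 M sodium chloride, then with ethanol, and run both fractions on a gel. A band released only by ethanol means that some hydrophobic contact remains.

6. Put the rest through several reactions, measuring activity each time.

Recovering around a tenth of the free activity would be respectable on lignin. If you get almost nothing even after coating, your enzyme needs a different support.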